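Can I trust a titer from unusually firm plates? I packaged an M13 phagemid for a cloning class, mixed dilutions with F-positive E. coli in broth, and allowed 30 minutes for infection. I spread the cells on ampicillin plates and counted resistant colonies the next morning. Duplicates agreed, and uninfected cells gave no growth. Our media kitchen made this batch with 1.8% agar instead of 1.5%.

Gel firmness matters when you count plaques, because phage must spread through an overlay to make a visible clearing. There, using agarose or 0.5–0.75% agar can shrink plaques and lower counts, so you would start with 0.3% agar and check that further softening adds nothing.

You counted colonies, however. Infection happened in broth, and each resistant cell only had to grow where it landed. Nothing depended on phage moving through gel. Divide colonies by the milliliters of undiluted stock represented on the plate, and report transducing units per milliliter as usual.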